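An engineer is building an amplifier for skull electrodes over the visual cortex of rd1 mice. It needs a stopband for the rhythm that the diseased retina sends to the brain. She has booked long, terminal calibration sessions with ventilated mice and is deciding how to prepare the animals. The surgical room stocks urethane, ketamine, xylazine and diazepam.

The cortex inherits this rhythm from coupled bipolar and AII amacrine cells. Any drug that retunes those cells therefore changes the stopband she would derive.

Urethane is convenient for long sessions, but it slows the rhythm to about 7-8 Hz and narrows it to roughly 1 Hz. Diazepam nearly erases it. NMDA blockade spares the oscillator, and ketamine/xylazine accordingly gives a 10-15 Hz peak, about 5 Hz wide, consistent in frequency with isolated retina. This holds under ventilation and paralysis.

She should therefore use intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), monitor depth and begin 10% ketamine top-ups within the hour. She should average spectra from clean five-second epochs in darkness, then fit log power as an aperiodic background plus Gaussians. A Gaussian halves 1.177 standard deviations either side of its mean, so the full width is 2.355 standard deviations. The stopband takes the median centre and width, enlarged for variation among mice.

Healthy controls should lack the peak. The supporting evidence is sparse and excludes awake mice, so the stopband should be adjustable.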